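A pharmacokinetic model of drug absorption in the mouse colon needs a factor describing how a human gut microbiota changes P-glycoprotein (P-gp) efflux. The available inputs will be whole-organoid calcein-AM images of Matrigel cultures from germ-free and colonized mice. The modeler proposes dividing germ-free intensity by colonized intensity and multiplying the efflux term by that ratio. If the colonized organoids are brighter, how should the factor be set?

Begin with how the light is made. In a simplified cell, calcein-AM enters at rate u, then is hydrolyzed, pumped out or lost passively, with rate constants h, p and k. Only hydrolysis yields fluorescence, so at steady state:

Rate of calcein formation = u × h / (h + p + k).

The proposed ratio approximates relative pumping only if u and h match between groups and p dominates the denominator. A larger h can offset a larger p.

The equation also treats pumped dye as gone. Matrigel organoids are usually apical-in, so P-gp delivers it to a closed lumen within the image, and stronger pumping need not lower total brightness.

Colonized colon organoids do look brighter, which would shrink the model's efflux term, yet colonized mouse colon tissue has more P-gp. That expression cannot set an activity factor either.

To obtain a functional input, try inhibitor-sensitive rhodamine 123 transport across organoid-derived monolayers, adjusting the assay as needed. Meanwhile, report the intensities as brightness and enter the efflux factor as unknown in both size and direction.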